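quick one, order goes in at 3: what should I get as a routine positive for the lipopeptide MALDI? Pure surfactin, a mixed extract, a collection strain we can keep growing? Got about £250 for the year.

Order the strain Bacillus velezensis FZB42 (DSM 23117 from DSMZ, sometimes listed as B. amyloliquefaciens). It makes surfactin, fengycin and the iturin family member bacillomycin D, so one purchase covers all three main families and checks your growth and extraction as well as the instrument. A single culture should fit within £250, but check the total with shipping and VAT, and whether you need to register first.

When it arrives, turn it into your own mixed extract:

1. Freeze stocks in 20% glycerol at −80 °C straight away. Restreak from these, because repeated subculture can select poor producers.

2. Grow 50 mL in Landy medium at 30 °C and 180 rpm for 48 to 72 hours.

3. Spin out the cells, bring the supernatant to pH 2 with HCl and leave it overnight at 4 °C. Collect the precipitate and extract it with 2 to 5 mL of methanol.

4. Store small, tightly capped aliquots at −20 °C. Try neat, 1:10 and 1:100 with CHCA, then spot the best dilution on every target beside a matrix blank.

Expect surfactin and bacillomycin D at roughly m/z 1000 to 1110, and fengycin at 1450 to 1550. The first two overlap, so keep a good annotated spectrum for comparison. Grow the strain afresh alongside your samples whenever you want to check the whole procedure.

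Pure surfactin is the better buy if you need a control within days, only care about surfactin, or can't finish the collection paperwork by 3. The smallest pack will last well over a year. Make it up at 1 mg/mL in methanol, freeze aliquots and start at about 10 µg/mL for spotting. I'd skip a commercial mixed extract, since you can make plenty yourself.

If FZB42 is unavailable, B. subtilis NCIB 3610 gives you surfactin and fengycin. Don't accept B. subtilis 168 as a substitute, because it makes neither. For any other substitute, check that the exact strain is a confirmed producer, since the B. licheniformis and B. pumilus type strains can lack detectable lichenysin and pumilacidin despite carrying the genes.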